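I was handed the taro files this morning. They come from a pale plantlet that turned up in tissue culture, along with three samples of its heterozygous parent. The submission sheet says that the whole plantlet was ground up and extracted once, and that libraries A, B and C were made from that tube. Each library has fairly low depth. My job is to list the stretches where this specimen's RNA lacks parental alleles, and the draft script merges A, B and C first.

Could merging hide anything? It could if these were separate plantlets, which may carry different deletions, so that an intact one masks another's loss. But all three libraries sample one extract. Whatever cell lineages the plantlet had, each library represents the same mixture, and disagreements are technical. I will check library quality and identity, merge the reads for depth, and look for runs of allele loss at well-covered sites heterozygous in all the parental samples. The script can stay as written, and I will report the result for this specimen.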